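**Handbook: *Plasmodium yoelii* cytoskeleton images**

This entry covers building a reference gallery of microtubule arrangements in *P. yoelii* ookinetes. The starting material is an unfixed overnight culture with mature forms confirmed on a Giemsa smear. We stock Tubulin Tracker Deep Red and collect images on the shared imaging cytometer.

1. Disperse clumps through a 26-gauge needle and divide the sample. Intact *P. berghei* ookinetes barely label with this dye, although early zygotes do, so direct staining could miss the array here too.
2. Expose one half to 250 µg/mL L-α-lysophosphatidylcholine for 2 minutes, then wash, to improve dye entry. Work in PBS containing 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA.
3. Incubate both halves for 45 minutes at room temperature with 1:2000 tracker and a Cy3 anti-P25 that recognizes this species.
4. Transfer to calcium- and magnesium-free Dulbecco's PBS, filter at 40 µm and acquire. Select by P25 and shape so dark cells are counted.
5. Check whether treatment uncovers peripheral staining. Support is thin and inconsistent between labs even for *P. berghei*, and *P. yoelii* needs its own test.
6. Record the labeled fraction with the gallery, since labeling will probably be partial. Use fixed-cell immunofluorescence before describing any array as absent, because brightness also reflects access.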